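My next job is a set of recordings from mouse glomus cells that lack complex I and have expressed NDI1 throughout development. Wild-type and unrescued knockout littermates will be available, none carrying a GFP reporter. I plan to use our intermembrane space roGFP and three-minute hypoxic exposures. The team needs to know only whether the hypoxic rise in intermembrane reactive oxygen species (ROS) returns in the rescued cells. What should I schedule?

The request names one compartment, and our probe sits in it. That matters with NDI1, which turns the normal hypoxic fall in matrix ROS into a rise in these cells, whether complex I is there or not. An intermembrane trace would mislead me if I used it to declare redox signaling normal throughout the mitochondrion, and for that claim I would need matrix recordings. But the team is asking about neither the state of the matrix nor where the ROS originate. No matrix result could change whether the intermembrane signal rises, so the usual recording answers them directly.

I'll prepare cells from all three genotypes in parallel, express the probe and check its localization. Wild type will show what the rise looks like on our rig. The unrescued knockout, in which the rise is lost or much reduced, gives me the level against which to judge a return.

For each coverslip, I'll alternate excitation at 400 and 484 nm, subtract background and divide the first signal by the second, so that oxidation reads upward. Once the baseline is steady, I'll switch to hypoxic solution for three minutes and then follow recovery. Flow, temperature and illumination should stay the same across groups. Last comes 0.1 mM hydrogen peroxide. This matters most for flat traces, since I can count a cell as unresponsive to hypoxia only if its probe works.

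I'll express each response relative to its own baseline, summarize by animal and compare the rescued cells with both sets of littermates. If they show a reversible increase clearly beyond the knockout's, I'll write that NDI1 restores the hypoxic intermembrane ROS rise, and give its size relative to wild type. I'm booking the rig for three genotypes with the intermembrane probe alone.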